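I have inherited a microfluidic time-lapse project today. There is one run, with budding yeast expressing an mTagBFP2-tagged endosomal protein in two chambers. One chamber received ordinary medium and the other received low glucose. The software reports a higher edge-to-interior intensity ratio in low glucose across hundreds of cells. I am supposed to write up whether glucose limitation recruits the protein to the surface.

All those cells still amount to one experiment with one tag. That worries me, because mTagBFP2 fusions can show false plasma membrane signal intermittently, and the software would measure it faithfully. A blank strain or membrane marker would not expose it.

I need a matching construct with only the fluorophore changed to GFP. I will run both strains in both media on three separate days and score ring frequency by day. If GFP also responds consistently, I can claim recruitment. If only blue rings appear, I will report a probable artifact.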